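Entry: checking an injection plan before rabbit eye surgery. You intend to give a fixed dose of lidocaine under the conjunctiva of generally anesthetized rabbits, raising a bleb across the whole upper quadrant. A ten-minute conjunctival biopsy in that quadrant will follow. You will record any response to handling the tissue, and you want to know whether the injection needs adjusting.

Bleb size becomes a problem when slowly dissolving sunitinib pamoate crystals must supply the retina a week later. In rats and rabbits, heavily diluting a fixed dose of those crystals sacrifices most of the retinal concentration at that time.

Your injection only has to numb the conjunctiva itself for ten minutes. Spreading the solution puts anesthetic wherever the instruments will touch, and a tiny bleb could leave part of the field uncovered. Keep within the approved lidocaine dose, raise the wide bleb as planned, and confirm numbness as usual before cutting.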